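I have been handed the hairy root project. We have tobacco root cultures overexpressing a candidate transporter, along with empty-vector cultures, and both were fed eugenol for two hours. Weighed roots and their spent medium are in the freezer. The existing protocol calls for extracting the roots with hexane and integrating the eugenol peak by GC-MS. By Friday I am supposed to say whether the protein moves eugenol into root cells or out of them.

A quick answer could label an exporter an importer. Roots attach sugars to phenolics, and those glycosides will neither enter hexane nor show up in this GC run. An exporter can drain that large store even while free eugenol rises, so a taller peak would settle nothing.

First I need LC-MS of fed and unfed control roots to see what eugenol becomes. If it is barely metabolised, eugenol in roots and medium will do. Otherwise I will extract the roots in acidified methanol, exchange portions into buffer, and assay extracts and medium before and after β-glucosidase. I must confirm complete hydrolysis, since some sugar conjugates resist that enzyme.

The totals, in moles per flask, give me C for roots and M for medium. At equal root mass, a lower C/(C + M) than in controls, with more in the medium, supports export, and the opposite supports import. Eugenol evaporates, so I will also compare C + M with the dose, because uneven losses could pass for transport. None of this will tell me which form crosses the membrane.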